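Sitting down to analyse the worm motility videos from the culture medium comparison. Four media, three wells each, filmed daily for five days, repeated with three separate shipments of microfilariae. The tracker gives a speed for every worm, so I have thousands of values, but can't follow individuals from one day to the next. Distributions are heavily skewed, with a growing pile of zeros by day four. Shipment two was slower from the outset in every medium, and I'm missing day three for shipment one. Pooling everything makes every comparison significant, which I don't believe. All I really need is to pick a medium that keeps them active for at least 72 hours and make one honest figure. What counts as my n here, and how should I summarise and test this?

Your n is three, the shipments. Wells are technical replicates and worms are subsamples.

1. Calculate percentage motile per well, using one threshold, ideally set from dead worms. Average the wells for each medium, shipment and day. Keep median speed of movers as a secondary measure.

2. Assuming day three is 72 hours, compare at day four, which is complete and more demanding. Run an ANOVA on those twelve values with medium plus shipment as a block, which absorbs shipment two's slowness. Report Tukey confidence intervals.

3. Plot percentage motile against day, with one panel per shipment and one colour per medium. Mark 72 hours and leave the missing day blank.

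Power will be low, so choose the medium that stays consistently high, and the cheapest if they tie.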